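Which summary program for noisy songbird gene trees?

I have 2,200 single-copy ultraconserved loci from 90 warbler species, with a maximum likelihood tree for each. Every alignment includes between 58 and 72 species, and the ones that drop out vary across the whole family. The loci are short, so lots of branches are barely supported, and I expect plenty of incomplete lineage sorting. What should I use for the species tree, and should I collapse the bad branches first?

Hybrid weighted ASTRAL suits this dataset, and you should leave those branches uncollapsed. It uses supports and branch lengths to reduce the influence of shaky quartets, so collapsing would throw away information it can use.

The deciding detail is your 58 to 72 species per alignment, which works out to roughly 20–36% missing. Weighting generally beats unweighted ASTRAL-III with random dropout of 20–60%. The risk comes when about four fifths of the species are gone from each gene. That boundary is only approximate, but near it the ranking can flip, and you would want Asteroid and unweighted ASTER as well as ASTRAL-III. You are nowhere close. Your dropouts also range across the family, so the preference for support-weighted ASTRID with clade-restricted loci doesn't apply.

Annotate the gene trees with aBayes values, which work better here than bootstrap or SH-like values. Transform each support s to (3s − 1)/2, making sure this happens only once. Put the trees, including branch lengths, into one file and run the hybrid analysis.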